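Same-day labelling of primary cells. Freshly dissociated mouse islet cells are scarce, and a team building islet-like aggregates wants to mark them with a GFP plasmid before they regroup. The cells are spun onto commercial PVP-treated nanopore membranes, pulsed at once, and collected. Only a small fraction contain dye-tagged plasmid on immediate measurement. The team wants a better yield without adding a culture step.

When there is no time for culture, the membrane must promote attachment within minutes. Raising the voltage risks scarce cells while leaving any gaps around the pores open. INS-1 cells, a beta cell model, take up dramatically more plasmid on alumina than on PVP-treated or bare polycarbonate. Fibronectin, though useful over hours, seems unable to substitute. Better sealing is the probable reason, and the benefit in primary cells needs checking.

Use atomic layer deposition at 90 °C to add about 12 nm of alumina to membranes with 200 nm pores and 0.6% porosity. Pores per cell are approximately porosity fraction × (cell diameter / pore diameter)², or 15 for a 10 µm cell.

Split one preparation between coated and original membranes, spin at 200g for one minute, and pulse with identical settings and delay. Include untreated and plasmid-free pulsed samples. Compare the tag immediately, replate counted cells, and choose the surface leaving the most live GFP-positive cells at 48 hours. Count them directly, because viability percentages omit detached cells.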